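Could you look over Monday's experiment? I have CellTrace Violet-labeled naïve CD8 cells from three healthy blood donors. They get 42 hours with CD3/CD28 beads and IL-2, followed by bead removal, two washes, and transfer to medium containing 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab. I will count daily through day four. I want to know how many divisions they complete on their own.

Your transfer medium contains both blockers but no IL-2, so the cells will be dying just when you need to read their plateau. Keep the antibodies and add 31.6 U/mL IL-2. That is roughly triple what they neutralize, yet with CD25 blocked it preserves cells and leaves division essentially unchanged.

From live counts N_i in generation i, calculate C_i = N_i/2^i and report the peak of Σ(i × C_i)/ΣC_i. Evidence for this dose is limited, so retain some unsupplemented wells, and reduce the IL-2 if division exceeds theirs while both are countable.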